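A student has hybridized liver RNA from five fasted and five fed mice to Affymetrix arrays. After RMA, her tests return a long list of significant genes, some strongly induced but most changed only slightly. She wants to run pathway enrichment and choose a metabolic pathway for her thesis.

**How do these values arise?** RMA normalizes probes, then summarizes them. Intensity-dependent skew can survive, especially when regulation runs mostly one way.

**What should precede enrichment?** Plot each gene's log2 group difference against its average intensity. If the bulk bends away from zero, most modest hits, and their pathways, could be artifacts.

**How is bending corrected?** Repeatedly rank genes within arrays and discard those whose ranks vary most, until 5,000 remain. Using only these, fit each array's lowess curve of deviation from a trimmed-mean reference against intensity. Subtract it from all genes, then retest.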